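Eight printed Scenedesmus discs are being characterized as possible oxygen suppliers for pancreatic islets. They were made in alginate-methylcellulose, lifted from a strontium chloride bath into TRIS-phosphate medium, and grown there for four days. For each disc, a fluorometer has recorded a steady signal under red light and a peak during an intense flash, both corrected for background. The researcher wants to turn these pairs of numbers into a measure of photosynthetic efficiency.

Excitation in photosystem II is lost through fluorescence, heat or photochemistry. Call their effective rate constants f, h and p. The steady signal is proportional to the fluorescent share, so F = Cf/(f + h + p), where C reflects absorbed measuring light and detector sensitivity.

A saturating flash briefly closes the reaction centers, making p zero while leaving h essentially unchanged. Hence Fm′ = Cf/(f + h). Dividing gives F/Fm′ = (f + h)/(f + h + p), and the photochemical share follows:

Y(II) = p/(f + h + p) = (Fm′ − F)/Fm′.

Before treating this as representative of the discs, consider their handling. When Scenedesmus goes from strontium directly into RPMI-based medium, cells can die over the ensuing days and the yield collapses. That route calls for an intervening five-minute soak in algal medium. These discs entered algal medium at once and never left it, so that cause is absent and no extra step was needed.

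Apply the formula to each pair, and report the mean and spread of the eight yields, stating the medium and light intensity.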